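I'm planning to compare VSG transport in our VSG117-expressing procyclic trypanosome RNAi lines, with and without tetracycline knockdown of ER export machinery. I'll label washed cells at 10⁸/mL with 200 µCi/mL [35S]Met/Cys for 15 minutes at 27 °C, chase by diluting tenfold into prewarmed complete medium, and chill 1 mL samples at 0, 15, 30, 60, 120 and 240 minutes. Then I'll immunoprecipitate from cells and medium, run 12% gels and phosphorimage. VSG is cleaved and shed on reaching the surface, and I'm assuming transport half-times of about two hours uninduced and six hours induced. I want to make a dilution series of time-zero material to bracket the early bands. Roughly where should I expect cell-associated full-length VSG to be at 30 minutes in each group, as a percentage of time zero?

Simple first-order loss with the assumed half-times would leave 84% at 30 minutes without tetracycline and 94% with it. That calculation requires labeled VSG to stop accumulating at time zero and to be immediately available for shedding.

Dilution leaves the radiolabel in the culture, so continued incorporation is the first concern. At a typical specific activity of 1,000 Ci/mmol, however, the pulse contains about 0.2 µM labeled amino acid, while complete medium typically supplies hundreds of micromolar methionine. Further uptake of label should become negligible. Label already inside the cells and in unfinished chains will still enter full-length VSG for a few minutes. Against a 15 minute pulse, this could add a modest amount, but nothing stated suggests a large rise.

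A newly finished VSG must then fold, dimerize, leave the ER and cross the Golgi before meeting the surface protease. At the 30 minute sample, labeled molecules are only about 30 to 45 minutes old. Any minimum transit time therefore puts early retention above the exponential estimate. Along the way, procyclic glycan and GPI processing can shift or broaden the band, but those forms still count as full-length VSG. Degradation of retained protein after knockdown is possible, although it is unlikely to remove much this early.

The best forecast is about 90% of time zero uninduced and about 100% induced, with plausible measured ranges of 80 to 105% and 85 to 115%, respectively. Given the assumed half-times, confidence is high that both bands will be close to the starting intensity, and low that their difference will exceed immunoprecipitation scatter. The series should extend above one sample equivalent, so collect extra time-zero material and load 50, 75, 100 and 125% equivalents.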